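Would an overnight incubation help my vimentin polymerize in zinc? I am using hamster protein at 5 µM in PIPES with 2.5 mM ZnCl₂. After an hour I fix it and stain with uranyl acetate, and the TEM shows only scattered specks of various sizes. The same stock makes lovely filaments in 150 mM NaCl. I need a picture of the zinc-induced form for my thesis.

It may already have polymerized. Under those conditions vimentin can form bundles big enough for a light microscope while fixed grids show almost nothing. Loss during grid preparation is the suspected, but unproven, reason.

Set up the reaction on the slide itself, using 5 µL each of 10 µM protein and 5 mM ZnCl₂. Cover it, keep it wet for about 15 minutes, and do not rinse. Take your picture with differential interference contrast, starting at low magnification to find the long fibres. Stay with TEM for the NaCl filaments, which light cannot resolve.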